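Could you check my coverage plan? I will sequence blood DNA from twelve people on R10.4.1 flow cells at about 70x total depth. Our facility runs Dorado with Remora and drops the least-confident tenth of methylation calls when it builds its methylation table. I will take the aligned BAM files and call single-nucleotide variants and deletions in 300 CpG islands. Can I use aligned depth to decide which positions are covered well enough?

A nanopore run records an electrical signal from each molecule, and software derives two things from it: the base sequence and a methylation probability at each CpG. Your facility's filter acts on those probabilities. When it rejects a methylation call, the read keeps its bases, base qualities and alignment.

That filter matters when the goal is to measure island methylation. It removes calls unevenly, so island sites can fall below a five-call minimum while mean coverage looks generous. For that work, you would count the sites lost in each genomic context.

You are calling sequence variants from the BAM files, however, so every aligned read is still available to you. Aligned depth is the right measure.

Compute depth at each position in your 300 islands, using the mapping and base quality requirements of your variant caller. Apply your normal depth criterion, examine the reads spanning candidate deletions, and report any positions with too little coverage. Go ahead with your plan and the facility's existing pipeline.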